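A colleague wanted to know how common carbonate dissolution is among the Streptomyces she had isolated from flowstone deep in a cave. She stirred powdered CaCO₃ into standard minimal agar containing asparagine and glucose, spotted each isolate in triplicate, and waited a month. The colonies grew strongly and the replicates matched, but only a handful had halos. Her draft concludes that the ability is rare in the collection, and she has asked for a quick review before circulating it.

A halo forms when a colony dissolves the surrounding carbonate, and whether it does so depends on what it is fed. Glucose can encourage clearing on dilute nutrient agar, probably through acid production, yet suppress it on minimal agar for unknown reasons. Her recipe could therefore have hidden more than half of the dissolvers. Strong growth and matching triplicates offer no reassurance, because a suppressed strain can thrive on all three plates.

She should hold the draft and respot the whole collection on the same base with 2 g/l CaCO₃, leaving out the sugar. Beside it she should run an otherwise identical set with 5 g/l glucose, which a few isolates may require. After four weeks at 28°C, she should record growth and halos separately, using uninoculated plates for comparison.

The revision should give the fraction positive on each medium and, as a lower bound, the fraction positive on either. Suppression is not established for every cave, so she should also compare how many isolates clear only without sugar and how many only with it.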